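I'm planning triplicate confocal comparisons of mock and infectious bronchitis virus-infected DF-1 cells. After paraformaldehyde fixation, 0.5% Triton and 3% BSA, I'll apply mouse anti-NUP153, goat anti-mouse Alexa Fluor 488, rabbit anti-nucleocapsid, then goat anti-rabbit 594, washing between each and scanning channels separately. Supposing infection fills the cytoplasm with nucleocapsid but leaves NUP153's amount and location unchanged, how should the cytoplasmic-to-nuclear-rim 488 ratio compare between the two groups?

Each secondary recognises its primary by host species, so 488 should mark mouse IgG and 594 should mark rabbit IgG. Could the anti-mouse also bind the rabbit antibody? That would paint the nucleocapsid-filled cytoplasm green in infected cells only, which would look just like NUP153 dispersal. But it needs appreciable cross-species binding, and it needs free 488 secondary to be around when the rabbit antibody is. You apply the 488 and wash it out before any rabbit IgG goes on, so there is very little opportunity. The reverse reaction, with anti-rabbit binding the mouse primary, would add red at the rim and leave your green measurement alone. Scanning separately also keeps the 594 signal out of that channel.

So the cytoplasmic-to-rim 488 ratio should be essentially the same in mock and infected cells, within the scatter of your triplicates. Both should show a bright, punctate nuclear rim over dim cytoplasm, giving a ratio well below one. The infected cells will differ by having strong cytoplasmic 594 staining.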